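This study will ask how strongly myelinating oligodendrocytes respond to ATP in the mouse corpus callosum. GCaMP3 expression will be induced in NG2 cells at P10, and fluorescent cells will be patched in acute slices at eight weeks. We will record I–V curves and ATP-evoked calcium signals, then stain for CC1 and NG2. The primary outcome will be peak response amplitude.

Cells will be staged before responses are pooled. Linear curves and CC1+/NG2− staining are insufficient, because fluorescence-selected cells with that profile lack myelin basic protein (MBP) in the barrel cortex of an NG2-lineage GCaMP3 line, even at three months. Our region and induction age differ, so we will check our own cells with biocytin fills and MBP staining. Negatives will count only where equally deep myelin stains, and will be reported separately as likely differentiating oligodendrocytes, with the selection method stated. Only cells bearing MBP+ sheaths will enter the primary analysis.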